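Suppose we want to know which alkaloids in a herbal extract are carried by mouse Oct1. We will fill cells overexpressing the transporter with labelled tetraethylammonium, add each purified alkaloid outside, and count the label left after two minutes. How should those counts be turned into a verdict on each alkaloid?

Assume first-order loss with negligible reuptake. The fraction remaining is then exp[−(b + k)t], where k describes exit through the transporter and b covers all other routes.

An alkaloid changes these constants to k′ and b′. With equal loading, the treated-to-buffer ratio is R = exp[(k − k′)t + (b − b′)t]. Empty-vector cells lack k, so their ratio is R₀ = exp[(b − b′)t]. Assuming that the alkaloid affects background loss equally in both lines, k − k′ = ln(R/R₀)/t.

The usual verdict needs a further assumption, that every substrate makes k′ exceed k. Yet a substrate can slow release. In HEK293 cells overexpressing OCT1, 10 µM sumatriptan roughly doubles retention of dobutamine loaded at 1 µM, probably by inhibiting export through the transporter. That is a reason to check your own pairs.

Load both lines to similar levels, then measure label in cells and buffer at 0 and 2 minutes, with and without alkaloid. Read transporter-dependent acceleration as trans-stimulation. Where release is unchanged or slower, leave the verdict open and test uptake of the alkaloid itself.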